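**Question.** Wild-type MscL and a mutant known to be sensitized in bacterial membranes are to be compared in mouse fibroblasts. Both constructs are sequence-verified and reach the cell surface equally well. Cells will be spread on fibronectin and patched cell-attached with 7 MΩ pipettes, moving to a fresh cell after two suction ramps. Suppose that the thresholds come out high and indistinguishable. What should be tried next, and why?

**Model answer.** Poor delivery of the mutant would be most people's first suspect, but surface expression is equal.

More telling is that each specimen is abandoned after barely being flexed. A force sensor coupled to a load-bearing network may be sheltered until repeated deformation loosens that network. Always moving to a fresh specimen means always measuring the sheltered state.

A spread fibroblast has a substantial actin cortex, which could limit the stretch reaching either channel. This would raise the mutant's apparent threshold and suggest, wrongly, that it loses its sensitivity in mammalian membranes.

In cell-attached neuronal patches, early cycles often produce partial MscL responses with thresholds that scarcely depend on variant. The mutation shows its effect in the full responses that follow repeated suction. The cytoskeleton is only the probable explanation there, and whether fibroblasts behave similarly needs checking.

The next step is therefore to stay on each patch. Apply about ten ramps to roughly 150 mmHg, at a fixed rate and rest interval, carrying on through small flickers. Treat reporter-only cells identically, since fibroblasts have mechanosensitive channels of their own. Have someone blind to variant and pressure separate small bursts from larger, steadier currents that stop sharply on release, and average these classes separately for each cell. Then record excised patches. If the suspicion is right, full responses should appear in later cycles, show a lower threshold for the mutant, and agree with the excised values.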